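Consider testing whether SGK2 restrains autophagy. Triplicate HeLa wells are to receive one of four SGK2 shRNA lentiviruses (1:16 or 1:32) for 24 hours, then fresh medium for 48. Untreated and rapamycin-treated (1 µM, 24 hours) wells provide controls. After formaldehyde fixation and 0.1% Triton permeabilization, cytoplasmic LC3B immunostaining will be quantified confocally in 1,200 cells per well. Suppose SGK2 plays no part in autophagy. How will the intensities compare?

Let's start with what separates our wells. If SGK2 has no role, losing it does nothing to autophagy. But the knockdown wells also receive viral particles, spent producer-cell medium, any transduction additive and sustained hairpin expression. Neither control gets any of those.

Could that move LC3B? Viral entry and nucleic acid sensing can stimulate autophagy, while heavy hairpin expression can compete with microRNA processing and silence unintended targets. The resulting stress can increase LC3B production or slow its clearance. Dilution and 48 hours in fresh medium should soften the entry response, but the hairpins are still being expressed when we fix. With 1,200 cells per well, even a shift of roughly 10 to 20% could look convincing, and that is quite plausible here. Agreement among four hairpins would argue against sequence-specific effects, but all four share the transduction.

We should also ask whether our stain can see a change. Total cytoplasmic intensity mixes free and membrane-bound LC3B, and Triton can weaken the punctate signal. That may compress differences, though the rapamycin wells will show whether we have a usable range.

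So we should expect untreated wells to be lowest, rapamycin wells to be raised, and at least some shRNA wells to be above untreated too, probably more so at 1:16 than at 1:32. We can't predict the size without testing, but that pattern would mimic SGK2 restraining autophagy. We need a non-targeting hairpin in the same vector at matched transduction, which the SGK2 wells should resemble apart from off-target effects. Any remaining increase needs an shRNA-resistant rescue and a bafilomycin flux comparison.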